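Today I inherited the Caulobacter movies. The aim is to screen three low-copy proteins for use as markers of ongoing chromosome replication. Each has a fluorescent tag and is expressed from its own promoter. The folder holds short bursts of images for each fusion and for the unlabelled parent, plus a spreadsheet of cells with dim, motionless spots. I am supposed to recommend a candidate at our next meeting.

A quick ranking against the parent could select a protein that binds nothing. Free fluorophore can look motionless in roughly 30% of cells when unlabelled cells barely score. The evidence is mixed and may not transfer to Caulobacter, so I need to check. I will express the fluorophore alone from each of the three promoters and subtract each background from its matching fusion. A candidate qualifies only if its excess outlasts replication of the experiment and disappears in non-replicating cells. Replisome fusions of known stoichiometry will show me how many copies I can detect.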